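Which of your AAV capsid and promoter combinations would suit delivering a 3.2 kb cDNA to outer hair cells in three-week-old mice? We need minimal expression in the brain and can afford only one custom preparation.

I don't supply vectors, but my pick would be Anc80L65 with a shortened Myo15 promoter of about 1 kb. Anc80L65 can reach mature outer hair cells, though expect weaker transduction toward the base. The promoter provides the brain restriction, since virus can escape through the cochlear aqueduct. It will also express in inner and vestibular hair cells. Don't substitute the standard Myo7a promoter, which follows an isoform made mainly in inner hair cells and is unreliable in outer ones, especially at the base.

Your cDNA, the Myo15 promoter, a short polyA and both ITRs come to about 4.6 to 4.7 kb, right at the packaging limit. Leave out WPRE and fluorescent proteins, and use a small epitope tag if the protein tolerates one. Ask for around 10^13 genomes/mL and inject 1 µL slowly through the posterior semicircular canal. Assess the cochlea and brain after two to four weeks.

PHP.B is a good alternative if you can inject neonates, but its outer hair cell transduction drops considerably with age. If inner hair cell expression would be harmful, consider a prestin-derived regulatory element, provided it fits and is validated in AAV.

Before committing your one preparation, sequence the whole plasmid, including the ITRs, and test an inexpensive stock Anc80L65 GFP virus in a few three-week-old mice of your strain. That shows whether the capsid and your surgery reach the frequency region you need, although it won't test your promoter.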